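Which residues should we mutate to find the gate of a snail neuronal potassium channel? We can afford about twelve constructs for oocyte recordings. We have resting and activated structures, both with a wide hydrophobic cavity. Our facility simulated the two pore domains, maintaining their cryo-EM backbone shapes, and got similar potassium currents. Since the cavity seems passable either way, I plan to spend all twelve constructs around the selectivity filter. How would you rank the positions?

Hold off on ordering, because those runs have not excluded a gate in the cavity. A wide hydrophobic space can block ions by partly drying out, but its helices may first have to approach one another and swing greasy residues toward the axis. Maintaining the backbone shape prevents this even when side chains move freely. A closed pore can then match the open current, sending all your mutations to the wrong place.

Ask the facility to redo both structures as follows.

1. Minimize and allow roughly 50 ns for water to enter, with the backbone restrained at 1000 kJ/mol/nm².
2. Lift every protein position restraint for good. This is the essential change. Spend at least 200 ns without voltage, and longer if cavity water, Cα gaps between facing inner helices, lining side-chain directions or hinge hydrogen bonds are still evolving.
3. Simulate five to ten replicas of about a microsecond in 1 M KCl at 300 mV. Use E = V/Lz and I = Ne/t, where Lz is box height, N is net crossings, e is the elementary charge and t is duration.
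4. Verify that any narrowing is small, reproducible and absent from the activated control, with the tetramer whole.
5. If lipids push between subunits, exclude them using cavity dummy atoms that weakly repel tail carbons only. Check that water and current match unmodified replicas without lipid entry, and record that it occurred.
6. Check that hydration is comparable at 150 mV and 0.15 M salt.

Now choose your constructs. If the resting pore has far less water and current than the control, even without emptying, prioritize hydrophobic residues that turn inward in the relaxed model. Polar substitutions there should favour wetting and resting current if that gate is real. If it stays wet and conductive, the filter becomes a more reasonable bet.

Keep a few filter constructs regardless. This approach has been examined in few channels, and a dry cavity might be only an intermediate, so your recordings will be the real test.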